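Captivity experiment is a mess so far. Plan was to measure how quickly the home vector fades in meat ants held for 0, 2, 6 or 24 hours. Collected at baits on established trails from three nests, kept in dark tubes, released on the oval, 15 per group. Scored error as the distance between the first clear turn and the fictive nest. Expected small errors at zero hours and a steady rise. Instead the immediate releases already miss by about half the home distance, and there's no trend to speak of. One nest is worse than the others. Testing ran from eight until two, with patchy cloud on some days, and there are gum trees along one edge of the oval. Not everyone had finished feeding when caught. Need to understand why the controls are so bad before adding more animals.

My best bet is that the first turn isn't marking the nest. Ants often run only part of the vector on unfamiliar ground. If your trails bend, they may also run one remembered leg and turn onto the next, even without pheromone and well short of the bend. That's uncertain for meat ants, but different trail shapes could explain the worse nest. Either effect could mask fading, or the memory could outlast 24 hours.

Map the three trails, then trace ten immediate releases per nest for five minutes. Post-turn headings clustered along the next leg's bearing would support route memory, even if the distances don't match. Looping straight after the turn would suggest they run only part of the vector, making that your baseline. Scattered initial headings would point to motivation or compass trouble, so use fully fed, homebound ants in sunshine, away from the gums.

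For the rerun, use straight trails, interleave holding groups through the day, and score heading and search centre separately.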